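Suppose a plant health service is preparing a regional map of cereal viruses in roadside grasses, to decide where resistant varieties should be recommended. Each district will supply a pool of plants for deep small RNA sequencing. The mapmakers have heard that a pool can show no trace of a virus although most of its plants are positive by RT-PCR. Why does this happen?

Such pools do occur, most likely because some infected plants contribute hardly any viral small RNA.

Start with one plant. Its yield depends on how much viral RNA it holds and how actively it cuts that RNA up. With equal small RNA contributions from all plants, the pool's expected signal is:

viral reads = total reads × fraction infected × mean viral share of small RNAs in infected plants.

Dilution by healthy plants acts through the middle term, which makes it the weaker explanation when most plants are positive. The last term is unknown for each pool, so reads cannot be solved for the fraction infected. Pools with similar positive fractions can differ a thousandfold in reads, and one district's strong library gives no detection limit for another.

The fraction must therefore be measured directly. Extract before pooling, and use sequencing to list viruses across all districts. Screen every pool for each by controlled RT-PCR, sequence the products, and test individual plants wherever a pool is positive. Map positives divided by plants tested, with binomial intervals.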